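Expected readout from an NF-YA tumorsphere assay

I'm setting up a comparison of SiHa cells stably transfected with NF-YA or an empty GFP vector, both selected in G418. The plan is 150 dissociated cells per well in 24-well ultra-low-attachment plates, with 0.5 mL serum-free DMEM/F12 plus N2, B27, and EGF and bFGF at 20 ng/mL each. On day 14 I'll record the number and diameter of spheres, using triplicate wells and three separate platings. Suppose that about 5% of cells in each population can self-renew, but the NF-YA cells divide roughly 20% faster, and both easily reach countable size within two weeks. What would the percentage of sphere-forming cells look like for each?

Picture one of your cells just after plating. It has been dissociated, washed out of serum and dropped into a well where it cannot attach. It settles within an hour or so, then either dies, lingers or starts dividing. The stress of that transfer could lower the absolute yield, but both lines experience it, and on your premise they retain the same capacity to self-renew.

Could that cell meet a neighbor and form a clump that passes for a sphere? SiHa cells can stick together, but 150 cells on about 2 square centimeters leaves roughly a millimeter between them, or some sixty cell diameters. With no surface to crawl on, they meet mainly when the medium moves. Only seven or eight per well are founders, and a founder picking up a bystander still counts as one sphere. To distort the comparison, several founders per well would have to merge, or bystanders would have to build countable clumps, preferentially in one line. That is unlikely at this density, provided you start with single cells and avoid swirling them into the center.

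Over the following days, the founder has abundant nutrients, although its bFGF fades at 37 °C. Slower growth could matter if it left control spheres below your size cutoff while NF-YA spheres crossed it. You have specified that both reach countable size easily, so each founder scores once however quickly it divides.

You should therefore see about 5% sphere-forming cells in both groups, or seven to eight spheres per well, with individual wells commonly ranging from about five to ten. The faster division will appear in sphere size. As a rough illustration, seven doublings in controls would become 8.4 with NF-YA, giving about 2.6 times as many cells and 1.4 times the diameter.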